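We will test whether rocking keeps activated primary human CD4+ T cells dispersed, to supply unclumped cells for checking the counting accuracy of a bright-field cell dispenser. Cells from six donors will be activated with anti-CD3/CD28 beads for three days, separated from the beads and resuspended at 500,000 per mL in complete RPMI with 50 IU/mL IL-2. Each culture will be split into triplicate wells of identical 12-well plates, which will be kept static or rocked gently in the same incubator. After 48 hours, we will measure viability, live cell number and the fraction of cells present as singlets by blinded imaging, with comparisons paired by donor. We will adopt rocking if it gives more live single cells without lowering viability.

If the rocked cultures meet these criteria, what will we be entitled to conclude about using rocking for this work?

Activated T cells stick to one another through adhesion molecules, and gentle motion could either separate them or bring them together more often. The outcome is therefore open, but the comparison is well placed to settle it. Each donor supplies both conditions, the beads are removed beforehand, and the plates, medium and incubator are shared. Donor variation and residual beads should not favour either arm, while blinding protects the judgement of what counts as a singlet.

Rocking also mixes nutrients and alters gas exchange, so it could yield more single cells simply by supporting growth. Alternatively, it could raise the singlet fraction through the loss of clustered cells. The authors measure live cell number, viability and singlet fraction together, which should make either pattern apparent. They may be unable to say whether motion breaks clusters or prevents them from forming, but supplying cells does not require that explanation.

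A change in activation state would matter if these cultures were destined for an immunological assay. Here they are objects to be counted in bright field, and their live number and separation are the properties of interest. I see no reason to request cytokine measurements or phenotyping. Nor does the use of imaging make the argument circular, provided it is the separate measurement described, since the dispenser is not being asked to certify its own test material.

The remaining question is how far the result extends. Six paired donors can reasonably reveal a large, consistent benefit, with the triplicate wells improving each donor's estimate. That benefit would apply to this density, plate format and culture period. The dispenser's accuracy would still be a matter for the subsequent check.

If the criteria are met, the authors may conclude that rocking under these conditions supplies more live single CD4+ T cells than static culture, with no detected loss of viability. If the singlet fraction also rises, they may describe the cultures as better dispersed. I am confident that this supports adopting rocking for the stated purpose, and I recommend proceeding as planned.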